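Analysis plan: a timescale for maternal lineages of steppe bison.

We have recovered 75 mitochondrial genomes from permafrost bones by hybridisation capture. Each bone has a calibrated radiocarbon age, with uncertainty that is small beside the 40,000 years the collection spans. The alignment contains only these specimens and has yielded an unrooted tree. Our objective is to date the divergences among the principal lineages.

Radiocarbon ages serve as sampling dates, and we will infer the root together with the divergence times. After converting ages to forward-running calendar years and branch lengths to substitutions, we will run BactDating as `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. We will avoid rooting through TreeTime or rtt, because their root-to-tip regression counts shared history as independent evidence. It can select a wrong root even under a strict clock, making branch durations inconsistent with the substitutions observed. Evidence for this preference comes from much shorter simulated timescales, so we will assess our fit in DiagnoDating.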